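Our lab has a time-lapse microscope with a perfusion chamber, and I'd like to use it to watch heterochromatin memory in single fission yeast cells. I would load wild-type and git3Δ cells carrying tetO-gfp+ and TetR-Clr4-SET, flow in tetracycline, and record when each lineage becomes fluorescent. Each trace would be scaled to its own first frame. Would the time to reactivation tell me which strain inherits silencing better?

It won't if the strains start differently, and you should expect that they will. In flow cytometry, git3Δ weakens silencing of this reporter before tetracycline is added, even though it lowers Epe1 and increases silencing outside the mating-type boundary. A poorly silenced lineage can light up with its inheritance intact. Scaling to the first frame hides the starting difference without making the chromatin equivalent.

Before perfusing the drug, image both strains in normal glucose with identical illumination, exposure and cell-size criteria. Compare the unscaled distributions of GFP per cell across independent cultures, looking for a reproducible upward shift in the mutant.

You may wonder why a mutant with less Epe1 would silence this reporter worse. The cause is unknown. Other targets of cAMP signaling may be responsible, and an artifact of the synthetic system isn't ruled out. Your decision doesn't depend on the answer, because unequal starting states confound reactivation times either way. If the shift is there, present it as an initial silencing defect and draw no inheritance conclusion from the movies.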